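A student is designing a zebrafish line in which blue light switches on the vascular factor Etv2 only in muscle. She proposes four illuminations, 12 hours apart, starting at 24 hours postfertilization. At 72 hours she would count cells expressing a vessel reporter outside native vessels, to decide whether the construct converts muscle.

**Would a count of zero condemn the construct?**

No. In zebrafish with body-wide, heat-inducible Etv2, four inductions at this spacing eliminate the conversion response that one produces.

**Does that carry over to her design?**

That is uncertain for light-driven, muscle-only expression. If it does, her schedule would make a working construct look useless.

**What should she do?**

She should give siblings zero, one, two or four illuminations, scoring reporter-positive cells and health at 72 hours and also 48 hours after each group's last exposure. Unless repetition does at least as well on both, she should illuminate once.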